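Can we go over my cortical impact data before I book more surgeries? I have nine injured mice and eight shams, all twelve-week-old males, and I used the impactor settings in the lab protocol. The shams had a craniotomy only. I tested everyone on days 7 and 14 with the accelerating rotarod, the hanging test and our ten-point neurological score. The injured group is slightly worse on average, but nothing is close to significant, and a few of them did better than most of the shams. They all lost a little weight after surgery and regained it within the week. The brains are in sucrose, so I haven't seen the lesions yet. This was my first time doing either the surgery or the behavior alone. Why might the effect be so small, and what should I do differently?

Most likely you tested after much of the deficit had resolved. Mice often recover on these tests within a week or two of mild or moderate cortical impact. I'd hold the booking until you've cut the brains and measured lesions on a cresyl violet series, shams included, then plotted them against behavior.

- Consistent lesions would point to timing and test sensitivity. Pretrain for three days, take a baseline, and test on days 1, 3, 7 and 14. Add contralateral foot faults on a beam or grid, which usually persist longer.
- Small or variable lesions would suggest technique, which is common in a first series. Check head fixation, zeroing on the dura and that the tip is perpendicular, and have someone experienced watch a few.
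- Damage in shams would implicate the craniotomy. Drill in short bursts with saline cooling, keep the dura intact, and consider anesthesia-only controls.
- Lesions that spare sensorimotor cortex may cause little motor deficit. Move the impact forward or use a memory task.

Then pilot about five per group with early testing. If well-placed, consistent impacts still produce little deficit, increase depth by about 0.5 mm within your approved protocol. Nine versus eight only detects large effects, so plan on roughly 12 to 15 per group for the full study.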